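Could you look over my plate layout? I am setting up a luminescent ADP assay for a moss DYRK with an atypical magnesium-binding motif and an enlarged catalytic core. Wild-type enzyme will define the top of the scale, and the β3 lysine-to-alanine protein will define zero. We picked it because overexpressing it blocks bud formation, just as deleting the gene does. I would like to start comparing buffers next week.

First, measure several candidates before letting any define zero. Run the lysine variant alongside catalytic-aspartate, activation-loop tyrosine-to-phenylalanine and unusual loop-residue mutants, using replicate wells, matched protein and linear reaction times. Subtract mock-purification luminescence from everything, then divide by the corrected wild-type signal. Pick a stable protein that reads close to mock.

A DYRK this divergent may stay roughly half active without its lysine, although nobody knows how often. That would erase half your assay window. The buds cannot settle it, because half-active protein can interfere strongly while nearly dead protein does nothing.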